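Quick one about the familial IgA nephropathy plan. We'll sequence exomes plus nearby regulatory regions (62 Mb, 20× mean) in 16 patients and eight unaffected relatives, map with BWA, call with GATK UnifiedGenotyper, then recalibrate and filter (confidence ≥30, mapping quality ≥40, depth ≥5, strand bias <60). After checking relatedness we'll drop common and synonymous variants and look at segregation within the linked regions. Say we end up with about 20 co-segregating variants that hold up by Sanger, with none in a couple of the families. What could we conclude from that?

Sanger confirmation establishes that reported variants exist, but says nothing about those missed. At 20× mean depth, uneven capture leaves a substantial share of targets below 10×. At five reads, a heterozygote yields one or no alternate reads about 19% of the time. Segregation filtering compounds this: if sensitivity were roughly 85% per patient, requiring calls in two patients could retain only about 72% of shared variants.

Reliance on one caller adds to that loss. Callers largely agree on well-covered substitutions, but diverge at low depth and at indels, where UnifiedGenotyper is weak because it lacks local assembly. Just one missed variant would change an empty family's result, so this matters here. Another caller would probably produce an overlapping but different list from the same reads.

The positive findings also have a limit. Any rare variant on a linked haplotype will co-segregate whether or not it contributes to disease, so around 20 could easily all be passengers. Unaffected relatives add little discrimination because IgA nephropathy can be subclinical and incompletely penetrant.

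The result would therefore be an incomplete, pipeline-dependent list of real candidate variants. It would establish neither causality nor that the empty families lack a coding variant or must have noncoding or polygenic disease. Before interpreting those families, the reads should be jointly recalled with a haplotype-based caller such as HaplotypeCaller, poorly covered genotypes treated as unknown, and gaps in the linked regions sequenced more deeply. Causal claims would then need independent genetic or functional evidence.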